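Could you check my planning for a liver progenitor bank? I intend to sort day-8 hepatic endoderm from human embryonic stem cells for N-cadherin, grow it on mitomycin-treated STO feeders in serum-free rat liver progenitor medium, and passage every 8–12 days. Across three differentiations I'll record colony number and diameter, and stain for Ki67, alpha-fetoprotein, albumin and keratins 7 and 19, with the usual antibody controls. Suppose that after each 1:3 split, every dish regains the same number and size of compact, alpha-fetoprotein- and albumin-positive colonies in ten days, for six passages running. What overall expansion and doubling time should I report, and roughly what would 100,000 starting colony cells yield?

The calculation rests on each daughter dish returning to the state of its parent. If one dish becomes three, and each regains the same number and size of colonies, the colony population has tripled. Any cells lost during passaging are already included in that net figure.

Colony size could mislead if the cells were spreading out instead of dividing, or if feeders were being counted. However, spreading would have to triple the area per cell at every passage, which is incompatible with colonies staying compact. The mitomycin-treated STO cells do not multiply or form alpha-fetoprotein- and albumin-positive colonies. Colony number and size are therefore a reasonable measure of your hepatic cells here.

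Six threefold increases give 3⁶, or 729-fold, over 60 days. Each passage represents log₂3, or about 1.58, population doublings, making 9.5 in total. Dividing 60 days by 9.5 gives the net population doubling time, although individual cells may cycle faster than this. Calculate the figures separately for your three differentiations so that you can show their spread.

Report approximately 730-fold expansion over six passages, with a population doubling time of about 6.3 days, or roughly 150 hours. If you carry every dish forward, 100,000 starting colony cells should yield roughly 73 million cells.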